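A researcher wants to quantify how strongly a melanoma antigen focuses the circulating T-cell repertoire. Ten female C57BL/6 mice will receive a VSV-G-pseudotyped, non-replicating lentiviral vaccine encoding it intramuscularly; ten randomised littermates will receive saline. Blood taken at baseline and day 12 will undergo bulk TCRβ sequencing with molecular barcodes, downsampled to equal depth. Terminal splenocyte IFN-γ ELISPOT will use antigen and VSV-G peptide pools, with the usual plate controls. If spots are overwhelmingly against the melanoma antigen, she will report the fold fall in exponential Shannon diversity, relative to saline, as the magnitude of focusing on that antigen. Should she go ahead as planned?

The quantity wanted is repertoire focusing caused by one antigen. The quantity measured is the diversity of all circulating TCRβ sequences after an entire vaccine, relative to saline. Equating them requires that other responses to the injection contribute little.

Amplification bias and unequal sampling could distort diversity, but molecular barcodes and equal depth deal adequately with both. Baseline bleeds and randomised littermates cover differences between animals. Day 12 is a reasonable time to catch expansion after lentiviral immunisation, and although spleen and blood differ, a substantial effector response should appear in both.

The weak step is using ELISPOT to assign that expansion. It counts only cells that make IFN-γ against the peptides offered. The particles also deliver Gag and Pol proteins, even without replication, and preparations commonly carry human producer-cell proteins and bovine serum components. All are foreign to a mouse, and none is represented in either pool. Clones responding to them would lower diversity while producing no spots. Overwhelming dominance over VSV-G therefore shows only that the melanoma antigen beats one competitor. If it is a self antigen subject to tolerance, the unmeasured responses could be especially important. Saline lacks all these components, so their effects remain in the reported difference.

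Nor can the spot ratio supply a correction. Exponential Shannon diversity depends nonlinearly on the fraction of molecules that expanded clones occupy, whatever their specificity. With thousands of rare clonotypes in the background, an additional expanded population can multiply the apparent fold fall even when the melanoma response is the largest.

She should amend the design before starting by adding a randomised group given the same vector without an expressed antigen, prepared identically and matched for particle dose. The baseline-adjusted fall relative to that group should be reported as the focusing attributable to encoding the antigen. How much the vector would inflate her original estimate is uncertain, but it is very clear that the planned ELISPOT could not rule inflation out.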